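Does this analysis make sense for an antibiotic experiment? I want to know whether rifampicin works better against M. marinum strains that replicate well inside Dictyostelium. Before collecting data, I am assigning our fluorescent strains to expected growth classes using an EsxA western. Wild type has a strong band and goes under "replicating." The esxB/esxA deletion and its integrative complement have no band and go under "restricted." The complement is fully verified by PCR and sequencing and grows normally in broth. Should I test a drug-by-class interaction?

Fix the classes first, because your complement may well belong with wild type. Integrating esxB/esxA can bring intracellular replication back to about normal without bringing back a detectable EsxA band. The likely explanation is that a tiny supply of protein does the job. Pooling such a strain with the deletion would mix good and poor growers and could hide the interaction you want to test.

Keep the complement, pencil it in as replicating, and settle its class with untreated infections before looking at drug results. Start all three strains at comparable loads, read fluorescence for 72 hours at 25°C, and divide final by initial signal. Put those ratios into (complement − mutant)/(wild type − mutant) for each of at least three independent experiments. Values consistently near one support "replicating," while values near zero support "restricted." For intermediate values, use measured growth in place of classes.

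Do run that check, as the evidence base is small and not every bandless clone will rescue. Then fit your interaction, showing each strain's response as well.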